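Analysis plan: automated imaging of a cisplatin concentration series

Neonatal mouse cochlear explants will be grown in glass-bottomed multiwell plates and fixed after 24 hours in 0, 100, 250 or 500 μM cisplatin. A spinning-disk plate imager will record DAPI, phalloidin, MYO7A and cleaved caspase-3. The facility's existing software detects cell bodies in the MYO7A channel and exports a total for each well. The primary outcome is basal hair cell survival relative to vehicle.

Object detection depends entirely on MYO7A, which can fall close to background in intact hair cells after a day at 500 μM, probably through reduced translation. The software would record those cells as absent. We will therefore make the following changes.

Detection will start from bundles and cuticular plates in the phalloidin channel. An object will be accepted if an intact nucleus lies beneath it in the hair cell layer. No minimum MYO7A intensity will apply, and brightness will be exported as a separate variable. Objects with fragmented nuclei or cleaved caspase-3 will be classed as dying, after orthogonal views exclude signal from underlying supporting cells.

Survival will equal intact, non-dying hair cells per 100 μm divided by the corresponding vehicle density. We will inspect detections manually at each concentration and require the old and new routines to agree in vehicle wells.

A duplicate plate will spend a further 24 hours in drug-free medium. Renewed MYO7A signal with unchanged structural density will be interpreted as marker recovery. This design cannot establish function or long-term survival.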